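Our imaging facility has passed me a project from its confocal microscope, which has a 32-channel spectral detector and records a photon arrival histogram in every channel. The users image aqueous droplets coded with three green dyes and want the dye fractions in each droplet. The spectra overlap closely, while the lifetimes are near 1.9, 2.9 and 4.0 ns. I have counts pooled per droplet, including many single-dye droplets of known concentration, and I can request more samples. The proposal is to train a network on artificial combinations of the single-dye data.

Although this is a microscope, each droplet still gives me a wavelength-by-time matrix, and the main decision is how to scale it. I want each usable detector channel's decay to begin at the same height. With one factor per droplet, the network could identify dyes from slight differences in channel intensity. Real mixed droplets may shift those intensities just enough to exaggerate one dye and hide another, however well the artificial validation goes.

My working order will be as follows.

1. I will confirm that the references share the droplets' solvent and acquisition settings, since solvent affects both brightness and lifetime.
2. I will subtract background and crop each histogram from its peak. About 10 ns in 100 ps bins should suit these lifetimes.
3. I will divide each reference by concentration, at matched exposure and pooled area, to obtain P_k.
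4. I will generate M = Σ f_k P_k across all compositions, drawing on different reference droplets. This has to precede channel scaling, or I lose relative brightness and my labels stop being concentration fractions.
5. I will fit lifetimes channel by channel and reject the dim channels where replicates scatter widely. Scaling those up would mostly feed in noise. The same mask will serve for every droplet.
6. For each matrix, I will run a smooth polynomial A(λ) through the retained maxima and calculate X(λ,t) = M(λ,t)/A(λ), checking that the decays start near 1.
7. I will flatten X and train, then put measured droplets through identical cropping, masking and scaling.

The evidence behind this choice is slim and does not separate the benefit of masking from that of scaling. I will therefore request droplets with known ratios and compare both normalizations, looking especially for missing components. Overlaying their spectra and per-channel lifetimes on the artificial equivalents will show which dimension carries over, and brightness-corrected lifetime phasors will provide a second estimate. If the users later choose dyes with clearly different spectra or similar lifetimes, I will keep the spectral information.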